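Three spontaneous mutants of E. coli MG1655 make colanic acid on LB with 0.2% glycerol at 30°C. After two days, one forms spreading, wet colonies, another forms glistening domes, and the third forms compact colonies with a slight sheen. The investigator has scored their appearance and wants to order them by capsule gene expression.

Start with where the polymer goes. Expression leads to a total amount T, of which a fraction f is shed. Free polymer is therefore fT, and cell-associated polymer is (1 − f)T.

If wetness mainly follows fT, one observation depends on two unknowns. A compact colony could have low T or low f. Moreover, T need not rise in proportion to transcription. The scores therefore establish no expression order, forward or reversed.

It follows that expression needs its own measurement. Use RT-qPCR for *wza*, supported by *rprA*, normalizing to 16S rRNA and then MG1655. Sample growing and stationary cultures in matching broth.

That measurement requires representative cells, yet anchored capsule can hinder sedimentation. Inspect a trial spin, and keep any cloudy supernatant in the sample.

The link between shedding and appearance rests on limited evidence, but f can be checked. Spin unboiled culture at 15,000 × g for 30 minutes and collect the clear top zone without filtering. Boil this and whole culture for 15 minutes, clarify, digest nucleic acids and protein, dialyze, and assay fucose. Then f equals cell-free fucose divided by total fucose.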